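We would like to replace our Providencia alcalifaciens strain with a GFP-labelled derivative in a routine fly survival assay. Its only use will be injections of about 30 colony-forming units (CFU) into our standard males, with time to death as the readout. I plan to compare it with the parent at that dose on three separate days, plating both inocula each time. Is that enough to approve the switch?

Yes. A lower dose matters when overlapping curves are used to declare a gene dispensable, because a mutant of this species can kill flies normally at about 30 CFU but later and less often at about 10. That claim would need a matched comparison just below full lethality.

Your derivative will only ever be used at 30 CFU, so you are testing exactly the condition that matters. Decide beforehand how large a shift in median survival you can tolerate. If viable counts match and the confidence interval for the shift falls within that margin, make the switch.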